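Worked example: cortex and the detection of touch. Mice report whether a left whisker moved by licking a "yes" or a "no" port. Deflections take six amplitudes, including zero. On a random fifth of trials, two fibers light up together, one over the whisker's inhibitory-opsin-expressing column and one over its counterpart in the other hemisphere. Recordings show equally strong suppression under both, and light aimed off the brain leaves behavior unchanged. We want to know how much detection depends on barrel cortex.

Compare light-on with light-off trials. For each mouse and condition, fit

P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))).

The fall in b1 estimates the lost sensitivity, while b0 describes bias. Report both with intervals across animals, along with false alarms and d′ = z(hit rate) − z(false-alarm rate) at each amplitude.

This comparison can mislead when only one hemisphere is silenced. Contralateral silencing can push reports toward "no" and ipsilateral silencing toward "yes", probably by unbalancing competing downstream circuits. Such experiments need a bilateral condition to cancel the push. Here, however, both fibers always light together and suppress equally. The manipulation is already symmetric, so the ordinary comparison answers the question without further conditions.

Laboratories have obtained mixed results from cortical silencing, so check the effect in each of your own animals instead of expecting a particular size. State the conclusion for this task alone, because fine discrimination or active exploration may make different demands on cortex.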